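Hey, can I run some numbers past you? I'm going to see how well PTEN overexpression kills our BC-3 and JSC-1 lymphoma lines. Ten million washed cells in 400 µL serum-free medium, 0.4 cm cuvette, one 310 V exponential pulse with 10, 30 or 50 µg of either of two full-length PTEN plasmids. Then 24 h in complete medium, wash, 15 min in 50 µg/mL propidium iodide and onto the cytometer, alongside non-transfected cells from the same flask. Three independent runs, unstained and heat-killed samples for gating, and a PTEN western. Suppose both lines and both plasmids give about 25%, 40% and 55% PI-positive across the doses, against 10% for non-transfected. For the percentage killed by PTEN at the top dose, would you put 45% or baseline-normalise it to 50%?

Your non-transfected cells got neither a pulse nor DNA, so I wouldn't attribute either figure to PTEN. Electroporating lymphoma cells with tens of micrograms of plasmid can itself kill a large fraction, and that toxicity rises with DNA dose. By 24 hours, transient pores will have resealed, so the PI signal is real death, but the procedure could explain all of it. Both plasmids share that problem, and the western only confirms expression.

Add pulse-only and matched empty-vector controls, keeping total DNA at 50 µg, ideally with phosphatase-dead PTEN too. Then calculate 100 × (PTEN − vector)/(100 − vector). If vector alone gave 45% dead, for example, PTEN would account for only about 18% killing.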